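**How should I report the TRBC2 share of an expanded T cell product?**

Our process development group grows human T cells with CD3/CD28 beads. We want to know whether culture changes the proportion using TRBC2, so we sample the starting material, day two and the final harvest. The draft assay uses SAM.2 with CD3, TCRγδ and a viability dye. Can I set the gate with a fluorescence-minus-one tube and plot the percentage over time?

**Best answer:** Gating on a fluorescence-minus-one tube is customary, but it only defines background and cannot show how many positives are hidden there. SAM.2 can miss a substantial share, sometimes around a third under indirect staining. Findings vary across laboratories, so test it in your hands.

Add directly conjugated JOVI.1 for TRBC1 and confirm that the full panel does not weaken its signal. Using resting cells from several healthy donors, gate live CD3+TCRγδ− singlets. You want two separate clusters with about 3% double negatives or fewer. If many remain while TRBC1 is well resolved, try JX1.1 or KFNM and validate again. Rescaling to the single-positive total will leave bias.

Then stain each culture sample for both chains, report TRBC2+ cells as a percentage of all αβ T cells, and list double negatives separately. Activation can lower surface receptor, so interpret day two cautiously. For the same reason, do not equate TRBC1-negative with TRBC2+ after stimulation. That fallback suits only healthy, resting cells with two clean TRBC1 peaks.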